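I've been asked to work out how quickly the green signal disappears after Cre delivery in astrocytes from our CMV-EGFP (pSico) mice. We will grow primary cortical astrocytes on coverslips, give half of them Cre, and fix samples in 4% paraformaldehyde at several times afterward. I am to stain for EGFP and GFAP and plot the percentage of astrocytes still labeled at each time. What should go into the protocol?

Astrocytes and this reporter make me think of the trouble with fixed forebrain sections. There, routine anti-EGFP staining leaves astrocytes faint, and the tissue needs heating before anyone calls them negative. But my cells will be primary cultures fixed in paraformaldehyde alone. In that preparation, ordinary staining shows EGFP well enough to follow its loss after Cre. Whatever accounts for the weak signal in sections, I have no reason to add a heating step here.

1. I'll plate Cre and no-Cre coverslips from the same preparation, with a matched set for every time point. Astrocytes from transgene-negative mice will provide the background level.
2. At each time, I'll fix the whole set in 4% paraformaldehyde for the same duration and rinse it.
3. I'll permeabilize and block with our usual Triton X-100 and serum buffer.
4. The coverslips will go straight into rabbit anti-EGFP and an anti-GFAP raised in another host.
5. I'll wash, apply fluorescent secondaries, wash again and mount with a nuclear stain.
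6. I'll choose exposure settings on the no-Cre cells, avoiding saturation, and hold them constant. Fields will be picked in the GFAP channel so that green cells don't draw my eye.
7. For each coverslip, I'll divide the number of GFAP-positive cells with EGFP above background by the total number of GFAP-positive cells, and multiply by 100.

The no-Cre coverslips belong in the experiment anyway, and they show what an unrecombined astrocyte looks like under exactly the same stain. A fall relative to them is the loss I'm being asked to measure. Existing protein takes time to clear, so I'll label the plot as EGFP loss, which lags behind recombination itself. I'm going ahead with the standard unheated protocol.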